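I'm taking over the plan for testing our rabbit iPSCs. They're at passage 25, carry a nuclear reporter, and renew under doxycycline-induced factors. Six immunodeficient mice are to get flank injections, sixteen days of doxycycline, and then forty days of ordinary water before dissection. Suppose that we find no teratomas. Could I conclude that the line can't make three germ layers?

I'd be looking only once, long after removing what keeps the cells expanding. Anything that stayed reliant on that help could have grown and receded in between. Established pig iPSC tumors can halve across within a week of losing doxycycline, probably through such reliance. I don't know that rabbit grafts do, but empty flanks couldn't distinguish lost tissue from an inability to differentiate.

To get an interpretable answer, I need a graft in hand. I'll maintain 2 mg/mL doxycycline in the water until tumors approach 10 mm, observing humane limits and borrowing seven weeks as a rough allowance. Then I'll stop, check for shrinkage daily, and dissect after a week, or earlier at half the starting diameter or 5 mm. I'll judge the line by βIII-tubulin, smooth muscle actin and SOX17 in reporter-positive cells.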